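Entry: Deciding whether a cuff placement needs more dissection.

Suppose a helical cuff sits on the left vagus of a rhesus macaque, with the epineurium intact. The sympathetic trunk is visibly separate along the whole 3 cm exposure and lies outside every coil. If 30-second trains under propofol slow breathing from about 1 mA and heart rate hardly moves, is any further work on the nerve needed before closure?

These responses come from the tissue inside the coils. Trouble can arise in the left rhesus neck when the sympathetic trunk adjoins or merges with the vagus and gets cuffed with it, which on scant evidence may raise heart rate. Only merged nerves need their shared sheath opened. Here the trunk can be seen apart from the vagus throughout and is outside the cuff, so cutting the sheath would risk fiber injury with nothing to separate. Slower breathing with little cardiac change is the expected response under propofol. Leave the epineurium intact and close as usual.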